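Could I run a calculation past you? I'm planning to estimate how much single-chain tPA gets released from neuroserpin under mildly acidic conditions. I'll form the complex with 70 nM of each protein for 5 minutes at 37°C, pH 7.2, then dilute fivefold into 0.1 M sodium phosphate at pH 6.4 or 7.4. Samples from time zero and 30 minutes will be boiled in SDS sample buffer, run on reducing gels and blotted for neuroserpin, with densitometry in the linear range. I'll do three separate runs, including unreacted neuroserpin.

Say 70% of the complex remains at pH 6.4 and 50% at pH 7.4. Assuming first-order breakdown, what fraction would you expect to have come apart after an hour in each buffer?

I'd expect about 51% to have come apart after an hour at pH 6.4, and 75% at pH 7.4.

With first-order breakdown, the same fraction survives each half hour. At pH 6.4 that leaves 0.70 × 0.70 = 0.49, and at pH 7.4 it leaves 0.50 × 0.50 = 0.25. The rate constants are about 0.012 and 0.023 per minute, corresponding to half-lives of 58 and 30 minutes, so the acidic buffer roughly halves the rate of release.

I did wonder whether boiling in SDS could create that difference, since you're reading the complex after denaturation. But the band is a covalent acyl-enzyme, and unfolding tPA disables the catalytic machinery that hydrolyses the linkage, so denaturation stops the reaction you're timing. Some complex might be lost chemically during heating, and the phosphate could make that loss differ a little between buffers. However, each 30-minute sample is divided by a time-zero sample in the same buffer, boiled the same way, so any fixed proportional loss cancels. To mislead you, boiling would have to treat the complex differently according to how long it had been incubated, and there's no good reason to expect that.

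As for amounts, the dilution gives you at most 14 nM complex. If formation went to completion, an hour would release roughly 7 nM tPA at pH 6.4 and 10.5 nM at pH 7.4.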